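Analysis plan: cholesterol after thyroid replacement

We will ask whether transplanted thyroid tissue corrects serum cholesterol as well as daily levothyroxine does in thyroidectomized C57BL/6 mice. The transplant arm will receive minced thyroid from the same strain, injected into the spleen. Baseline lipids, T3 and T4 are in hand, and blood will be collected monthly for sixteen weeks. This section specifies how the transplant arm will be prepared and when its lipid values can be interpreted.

The lipid comparison requires living grafts, so fragment size comes first. Mincing to 0.2–0.3 mm shortens the path for oxygen, but 0.2 mm pieces tend to vanish, while 0.5–0.7 mm pieces persist. The spleen restores perfusion in about two days, so cutting damage probably matters more than central hypoxia. For width d and damaged depth t, the intact fraction is about (1 − 2t/d)³. Assuming t is 0.05 mm, this untested model gives 13% at 0.2 mm and 63% at 0.7 mm.

We will proceed as follows.

1. A week before grafting, move the spleen under the skin with its vessels intact.
2. Cut each lobe into about three pieces and trim them to 0.7 mm. Anything larger risks bleeding.
3. Suspend 1.5 mg, roughly four to eight pieces, in 75–100 µL of 0.75% hyaluronic acid.
4. Inject through a 20G needle. Soft tissue deforms through its roughly 0.6 mm bore, so do not trim further.
5. If pilot mice bleed, change to 0.5 mm pieces and a 23G needle.
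6. At four weeks, serially section pilot spleens and count follicles every 50–75 µm, recording colloid, epithelial integrity and necrosis. Counts dip before rising between weeks two and eight, so an early low count does not establish failure.
7. Compare cholesterol between arms from week four, when T3 and T4 should have normalized. Report hormones alongside lipids so that graft failure is recognizable.
8. After the last lipid sample, remove the spleen. Falling hormones will confirm their source.

Evidence for these sizes is thin, needle injury may contribute to the loss of small pieces, and results from other laboratories are mixed. Our pilot will therefore compare sizes at equal mass before enrollment. We regard 0.7 mm as a practical ceiling rather than a proven optimum, and neither the carrier nor moving the spleen is known to be essential.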